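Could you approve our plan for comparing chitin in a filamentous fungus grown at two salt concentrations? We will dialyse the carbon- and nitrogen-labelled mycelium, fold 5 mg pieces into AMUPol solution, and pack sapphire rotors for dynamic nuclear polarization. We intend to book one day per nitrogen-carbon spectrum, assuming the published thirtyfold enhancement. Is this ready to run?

My concern is that you expect a reagent to find its own way through a closely packed solid. Sheltered material often goes untreated and then seems scarce. Curli, a bacterial fibre, can be missed on blots of gut tissue after an acid treatment that suffices for cultures, possibly because debris protects it.

For you, the reagent is the radical, and the shelter is probably the wall surrounding the chitin. Both spectra could be mostly noise. Since averaging time goes as the inverse square of sensitivity, losing a factor of 30 would turn one day into about 900.

That enhancement belongs to ground mycelium, and is known for only one species. Mere mixing can give none, whatever its duration. Please grind each piece for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10), comparing conventional spectra before and after for structural changes. Then measure each culture's microwave on/off ratio at 99–105 ppm, and book your time from those values.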